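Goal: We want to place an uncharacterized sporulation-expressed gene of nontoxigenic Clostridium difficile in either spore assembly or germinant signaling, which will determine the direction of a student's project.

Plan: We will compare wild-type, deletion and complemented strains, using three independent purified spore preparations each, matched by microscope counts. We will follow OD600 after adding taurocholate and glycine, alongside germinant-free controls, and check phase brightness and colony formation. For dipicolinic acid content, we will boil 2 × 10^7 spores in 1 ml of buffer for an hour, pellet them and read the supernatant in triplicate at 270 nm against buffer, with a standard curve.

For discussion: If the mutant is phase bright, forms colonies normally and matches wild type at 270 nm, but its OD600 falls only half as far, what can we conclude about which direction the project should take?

The OD600 fall during germination comes from dipicolinic acid (DPA) leaving the core and water entering it. A half-sized fall could therefore mean that only half the spores respond, which would suggest signaling, or that all respond but each has less to lose, which would suggest assembly. Much depends on whether we can trust the apparent match in DPA.

Unequal loading or one poor preparation is unlikely to explain the result, since we match counts across three independent preparations, and rescue by complementation would exclude a secondary mutation. The other normal results tell us less. A spore with reduced DPA can still look phase bright, and colony formation gives slow germinators many hours to catch up.

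The reading at 270 nm is the weak point. At a few tenths of a femtomole per spore, 2 × 10^7 spores in 1 ml should give roughly 5 to 10 µM DPA. With an extinction coefficient of a few thousand per molar per centimeter, we would expect an absorbance of only about 0.02 to 0.05. Losing half the DPA would shift that by one or two hundredths. An hour of boiling can also release proteins and nucleic acid material that absorb at the same wavelength, and these could easily supply as much signal as the DPA. A buffer blank and a pure standard curve do not correct for them, and triplicates simply repeat the same bias. A mutant with leakier outer layers might even release more background while holding less DPA.

We can be fairly confident, then, that this result would not distinguish the two directions, and it would be risky to send the student toward signaling on that basis. We should keep the design but measure DPA in the boiled supernatants by terbium fluorescence, which is far more selective and sensitive, with standards spiked into extract to check for quenching. We should also count the fraction of spores that turn phase dark at the end of the OD run. Low DPA with nearly all spores turning dark would send the project toward assembly. Normal DPA with many spores staying bright would send it toward the germination pathway, with signaling and cortex hydrolysis still to be separated.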